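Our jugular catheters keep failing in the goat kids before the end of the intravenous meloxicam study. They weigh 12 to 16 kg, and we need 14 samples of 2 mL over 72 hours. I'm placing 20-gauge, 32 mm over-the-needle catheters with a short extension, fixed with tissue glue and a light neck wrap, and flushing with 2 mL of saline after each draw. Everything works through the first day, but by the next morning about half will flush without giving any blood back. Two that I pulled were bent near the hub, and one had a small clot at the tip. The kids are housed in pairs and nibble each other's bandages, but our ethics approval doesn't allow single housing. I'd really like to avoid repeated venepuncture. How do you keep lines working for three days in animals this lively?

I'd switch to a longer, softer catheter and suture it in. A 32 mm catheter leaves little in the vein, so mobile neck skin works it back and kinks it, as your bent hubs suggest. Tip clots are probably the second problem, with nibbling adding to the movement.

1. Use an 18 or 20 gauge polyurethane over-the-wire catheter, about 8 to 13 cm long. Place it aseptically under local anaesthetic in the upper to middle neck, pointing towards the heart, and measure first so the tip stays short of the atrium.

2. Suture the hub flat at the entry site, then anchor a loop of extension separately so tugs never reach it. Check that it draws with the head up, down and turned.

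3. Flush with 3 to 5 mL of saline in short pulses and clamp while finishing. Lock with heparinised saline at 10 IU/mL, and flush every six to eight hours between samples. For an unattended night, use 100 IU/mL, just enough to fill the line, and aspirate it afterwards.

4. Withdraw about three times the dead space before sampling. Your samples total only 28 mL, but discards could double that, so keep the extension small and count them against your approved limit.

5. Cover everything with a fabric neck sleeve, with the port tucked at the back of the neck. Hay or browse helps divert the pen mate, so they can stay paired.

When a line won't draw, reposition the neck, raise the vein below the tip and pull gently with a small syringe. Flow that depends on position suggests a kink or wall contact, while no return in any position suggests clot or fibrin. Don't force a flush, and remove the line if the vein is hot or swollen.

If long lines aren't available, use an 18 gauge, 45 to 50 mm polyurethane catheter and get approval for one replacement. Give the meloxicam through a separate cephalic catheter to avoid contaminating samples, and try the setup on one pair for 72 hours first.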